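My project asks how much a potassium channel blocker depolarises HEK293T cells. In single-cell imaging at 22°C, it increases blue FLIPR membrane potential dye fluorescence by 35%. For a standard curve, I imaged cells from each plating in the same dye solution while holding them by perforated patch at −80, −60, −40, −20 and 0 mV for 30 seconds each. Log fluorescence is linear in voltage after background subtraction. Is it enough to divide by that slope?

Yes, that is the right conversion. Dye calibrations become doubtful when the voltages are calculated from high-K⁺ solutions. Borrowed Goldman-Hodgkin-Katz permeabilities can then make responses too small, while the Nernst equation makes them too large if K⁺ does not dominate the potential. You set the voltages with an amplifier, so neither assumption enters your curve, and adding a K⁺ series would not improve it.

Proceed as you intended. For each clamped cell, fit the natural logarithm of background-subtracted fluorescence against voltage in millivolts. Average the slopes within each plating and call the result s. The blocker's effect is then ΔV = ln(1.35)/s, or about 0.30/s. For illustration, a slope of 0.027 per millivolt would give about 11 mV. Convert each cell's own fluorescence ratio before averaging, and carry the spread of the slopes into your uncertainty.

You can also report the dye's apparent charge, z = −25.4 mV × s, which is usually near −0.7. Measure the blocker response at its plateau, and describe it as a change from baseline.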